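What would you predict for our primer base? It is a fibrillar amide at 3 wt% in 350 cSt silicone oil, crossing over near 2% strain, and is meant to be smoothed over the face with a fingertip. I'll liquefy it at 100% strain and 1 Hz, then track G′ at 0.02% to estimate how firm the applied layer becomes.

Your estimate treats all ways of liquefying a sample as equivalent. But what comes back after a disturbance often depends on what survived it, and a mild one can leave a great deal standing. Your oscillation will probably spare much of the fibre network, while a fingertip shears a thin layer far more severely. You may well see nearly full recovery and still have a primer that stays soft on the face.

Even at fifty times the crossover, G″ exceeding G′ doesn't show that the network is gone. Recovery can drop to roughly a tenth after several hundred percent, though the evidence is too thin to predict your number. Measure fresh loadings at both 100% and 700%, breaking for 10 minutes and resting for 50, over three or four cycles. Use the 700% recovery, relative to the untouched gel, as your better guide to the applied layer.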